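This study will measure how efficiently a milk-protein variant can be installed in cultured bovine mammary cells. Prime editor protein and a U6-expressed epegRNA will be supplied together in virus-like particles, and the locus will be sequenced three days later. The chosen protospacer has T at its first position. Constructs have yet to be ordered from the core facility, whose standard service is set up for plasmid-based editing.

We will specify two spacers of exactly 20 nucleotides, one keeping the T and one substituting G for it, and instruct the facility not to prepend its customary G. Because particle-delivered editor is scarce and never replenished, that extension can depress editing some three- to fivefold at certain sites. Few sites have been characterized, so an extended spacer will be prepared in parallel solely for comparison. The endpoint will be the share of aligned reads that are correctly edited and indel-free, compared across replicates at matched, nonsaturating particle doses.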